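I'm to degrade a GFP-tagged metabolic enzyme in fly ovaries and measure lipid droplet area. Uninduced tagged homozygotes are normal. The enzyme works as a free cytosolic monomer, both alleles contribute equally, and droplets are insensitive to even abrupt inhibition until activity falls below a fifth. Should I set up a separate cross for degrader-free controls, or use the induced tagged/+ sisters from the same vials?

The obvious worry is that GFP cripples the enzyme, but the normal homozygotes answer that.

More interesting is that the sisters would lose protein too. A control pushed partway towards the phenotype makes any treatment look weaker. With cohesin, destroying one allele's product can destabilise the synaptonemal complex although null/+ flies are fine, perhaps because incorporated subunits depend on their neighbours. Labs disagree on this, so for a structural protein I'd check induced heterozygotes against uninduced ones.

For that trouble to arise, though, sudden partial loss has to move the readout. My enzyme molecules work alone, so removing one leaves the others working. The sisters retain about half their activity, comfortably above the level where droplets respond, even to an abrupt drop.

I'll use the induced tagged/+ sisters, which also match for food and degrader expression.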